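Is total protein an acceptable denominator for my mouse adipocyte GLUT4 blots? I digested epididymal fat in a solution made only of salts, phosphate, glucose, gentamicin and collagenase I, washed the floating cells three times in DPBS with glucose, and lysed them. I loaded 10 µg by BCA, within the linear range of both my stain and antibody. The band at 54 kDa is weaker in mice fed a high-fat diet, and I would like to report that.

Yes, it is. This normalization goes wrong when adipocytes are isolated with BSA, which can outlast repeated washes, inflate measured protein, and produce a spurious antibody band just above GLUT4. Your digestion and wash solutions contained none, so there is no added albumin to carry over.

Proceed normally. Subtract background, divide each 54 kDa band by its lane's total protein signal, and compare diets with each mouse as one replicate. If the difference holds, report it as less GLUT4 per unit of adipocyte protein.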